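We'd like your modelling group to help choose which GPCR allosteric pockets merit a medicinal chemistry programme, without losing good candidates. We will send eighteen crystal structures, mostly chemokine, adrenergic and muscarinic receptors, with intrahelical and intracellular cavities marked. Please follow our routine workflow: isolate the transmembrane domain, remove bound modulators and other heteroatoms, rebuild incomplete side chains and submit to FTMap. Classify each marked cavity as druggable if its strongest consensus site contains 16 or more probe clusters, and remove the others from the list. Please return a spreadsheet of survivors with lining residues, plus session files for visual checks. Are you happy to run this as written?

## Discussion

The decision rests on a low cluster count meaning that a pocket cannot bind a drug well, so I want to check whether that holds in these receptors. FTMap does not model the membrane, which would worry me for lipid-facing sites, but yours are intrahelical and intracellular, where it is much better suited. Isolating the transmembrane domain sensibly removes distracting fusion partners. Side chain rebuilding and crystal conformation can narrow a cavity, though pockets crystallised with a modulator should mostly stay open when it is deleted.

The count itself troubles me more. FTMap keeps only about six of the best clusters for each of sixteen probe types across the whole protein, so cavities compete for roughly a hundred clusters. A score therefore depends on what else is available. Removing all heteroatoms empties the orthosteric pocket, which in adrenergic and muscarinic receptors is an excellent trap for small probes, and chemokine receptors offer a large extracellular cavity too. Those sites could absorb enough clusters to leave a useful allosteric pocket below sixteen. A pocket could also spread its probes over adjacent consensus sites, none of which passes alone.

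The threshold comes mainly from soluble proteins, and nothing in this workflow checks that it transfers to secondary pockets in GPCRs. Inspecting survivors would not reveal the problem, because they would look convincing while the mistakes had already left the spreadsheet. I think losing good candidates is a substantial risk, although I cannot say how many.

So I would run it, but not with automatic deletion as written. I would add a mapping with the orthosteric pocket masked, except where it overlaps the marked cavity, treating those scores as a ranking because masking can inflate them. I would also use your modulator-bound structures to check whether known ligandable pockets reach sixteen. You would get the lining residues and sessions for every cavity, with low scorers retained as unresolved unless that check supports the cutoff.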